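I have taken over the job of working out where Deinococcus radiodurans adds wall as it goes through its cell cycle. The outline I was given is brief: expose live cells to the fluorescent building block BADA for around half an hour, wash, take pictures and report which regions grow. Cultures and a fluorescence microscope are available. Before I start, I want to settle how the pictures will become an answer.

My instinct says that a septum, with two layers under construction, should shine. But that reasoning holds only where the probe incorporates. In this organism, such a pulse gives a green periphery and essentially dark septa. Poor dye access is an untested explanation. Either way, I cannot read growth from brightness.

I can read it from changes in length. Adding 15 µM Nile Red halfway through the pulse will reveal the septa. I will photograph some cells straight after washing and others after one doubling in the incubator, always choosing symmetric pairs that have just separated.

At first, a cell has a green arc and a red-only septum. Later, that same wall surrounds two daughters, so I must measure their combined exterior and ignore the partition between them. Fitted ellipses give the perimeter, and subtracting unlabeled arcs gives the green length. An increase in either portion locates growth there.

This requires stationary label and normal doubling. The pattern also rests on slim evidence, so confirming dark starting septa comes first.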